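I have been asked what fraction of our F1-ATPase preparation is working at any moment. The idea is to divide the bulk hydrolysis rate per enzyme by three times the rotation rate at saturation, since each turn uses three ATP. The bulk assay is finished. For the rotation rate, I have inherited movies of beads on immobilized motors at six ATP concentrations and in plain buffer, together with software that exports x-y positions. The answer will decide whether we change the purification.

I should use the directional power spectrum both to choose the rotors and to measure their speeds. Picking tidy rings could discard most working motors and favor slow ones. A Vmax that is a fifth too low would inflate my active fraction by a quarter, even with a normal Km and a convincing fit. Running angle tracking on the blobs would not rescue it, because noise carries points across the center and loses turns.

First I will export every bead, buffer controls included, and remove tracks that jump between beads and pairs revealed by brightness or orbit radius. For each track I will compute the two-sided power spectrum of z = x + iy, with F the power in the motor's direction and R the reverse. Nonrotational noise feeds both equally on average. My score is sum(F − R)/sum(F + R), taken from a drift cutoff to half the frame rate. The cutoff is the lower of 10 Hz and 5% of the typical speed.

Where a bead pauses, I will fit a robust piecewise trend to its angle and retain the longest stretch above one-third of its maximum speed. The center of a Gaussian fitted to F − R there gives revolutions per second, provided rotation is sustained, mainly one-way and well below half the frame rate.

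I will start by requiring scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the difference area. On a plot of score against apparent angular speed, buffer should be symmetric about zero and ATP should add one tail. I will tighten until almost no controls pass, and mirror the thresholds to estimate false positives.

The bias may differ on our microscope, so I will compare both estimators on clean beads, those with at most 2% of points within one-third of the orbit radius, then compare their spectral speeds with the other rotors'. Finally, I will average accepted speeds by concentration, fit Vmax and calculate the fraction.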